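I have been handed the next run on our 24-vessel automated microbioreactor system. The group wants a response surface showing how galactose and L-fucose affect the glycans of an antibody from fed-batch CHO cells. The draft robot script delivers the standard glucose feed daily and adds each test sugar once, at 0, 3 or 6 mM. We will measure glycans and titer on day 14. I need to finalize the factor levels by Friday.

My worry is that every design point leaves the test sugars scarce beside glucose. I could fit a precise, flat surface and discard sugars that would work as a substantial part of the feed. Robotic precision would not reveal that mistake.

I will make each factor a fraction of fed sugar, by moles. If S is the usual glucose per feed, a vessel gets g × S galactose, f × S fucose and (1 − g − f) × S glucose. Dividing by stock concentrations gives pipetting volumes. Setting g to 0, 0.21 or 0.42 and f to 0, 0.17 or 0.33 keeps total replacement below 85%. The mixtures go in at every feed from day 4.

I will track viability, osmolality and residual glucose. If glucose runs out, I will lower the fractions, since automatic top-ups would alter my factors. My responses will be galactosylation, titer and complex afucosylation, meaning total afucosylated minus high-mannose glycans.

Replacement has not helped in every lab, and its advantage might come from dose or timing instead of ratio. Spare vessels will therefore get matching doses and schedules over full glucose.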